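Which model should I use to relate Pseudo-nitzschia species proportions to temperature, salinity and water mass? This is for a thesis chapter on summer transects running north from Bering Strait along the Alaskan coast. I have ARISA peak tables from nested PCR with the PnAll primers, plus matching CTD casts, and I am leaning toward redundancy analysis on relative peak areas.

Most people would divide by total area and start fitting, but that can manufacture a gradient. Your assay commonly amplifies Fragilariopsis oceanica at 190 bp in Alaskan water. It adds a false species and shrinks every Pseudo-nitzschia proportion, and its share tends to rise in colder, saltier water.

Classify calibrated peaks, then first try dividing each confirmed species by confirmed Pseudo-nitzschia signal alone. Run your ordination that way and with all peaks to see whether the trends move. Present the first as confirmed species only, reporting F. oceanica and unassigned shares separately.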